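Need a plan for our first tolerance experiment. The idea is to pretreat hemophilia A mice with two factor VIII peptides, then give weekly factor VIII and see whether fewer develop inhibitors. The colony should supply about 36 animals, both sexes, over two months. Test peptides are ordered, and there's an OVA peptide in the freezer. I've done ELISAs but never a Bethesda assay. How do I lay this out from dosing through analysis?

I'd compare pooled factor VIII peptides against OVA and vehicle alone, 12 mice each, randomized within sex, litter and cohort. That detects only large effects, roughly 80% versus 20% incidence. An unrelated peptide can itself lower later antibody responses, so OVA could mask tolerance. Whether that happens without adjuvant is uncertain, and the vehicle group lets you check.

Prebleed at 8 to 12 weeks. Start with 50 µg of each peptide (100 µg OVA) intravenously, without adjuvant, on days 0, 4 and 8. From day 14, give all groups four weekly intravenous doses of 1 µg factor VIII. A week later, bleed terminally into one-tenth volume citrate.

Run IgG ELISAs and Bethesdas blinded. Heat plasma (56°C, 30 minutes), mix dilutions equally with buffered normal plasma, incubate (37°C, two hours), and measure activity against a buffer control. The reciprocal dilution leaving 50% gives BU/mL. Practice first with commercial inhibitor plasma.

Predefine positivity as at least 0.6 BU/mL, comparing incidence by Fisher's exact test and titers by Mann-Whitney. Make test peptides versus vehicle your primary comparison, and use OVA to judge specificity.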